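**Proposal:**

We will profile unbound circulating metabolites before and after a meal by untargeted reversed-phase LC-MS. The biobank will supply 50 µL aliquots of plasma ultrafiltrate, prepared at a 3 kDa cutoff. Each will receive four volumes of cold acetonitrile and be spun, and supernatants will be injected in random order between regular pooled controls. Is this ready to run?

**Review:**

Instrument drift is the obvious worry, but randomisation and the pooled controls cover it.

I looked harder at keeping only the liquid, since anything held by a discarded solid goes unmeasured. Stained bacterial films, for example, can keep back dye during extraction and so conceal differences. Such loss needs something to do the holding. In whole plasma that is probably carrier protein, which may explain why adding 1% (v/v) formic acid before acetonitrile improves signal in both polarities and reproducibility mainly in positive mode, while lower doses fall short and acidifying afterwards fails.

These samples, however, have passed a 3 kDa membrane. Albumin and the other carriers are already gone, and their cargo lies outside a question about unbound metabolites. There is nothing protein-bound for acid to release. Add the 200 µL of acetonitrile directly, spin and inject as proposed.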